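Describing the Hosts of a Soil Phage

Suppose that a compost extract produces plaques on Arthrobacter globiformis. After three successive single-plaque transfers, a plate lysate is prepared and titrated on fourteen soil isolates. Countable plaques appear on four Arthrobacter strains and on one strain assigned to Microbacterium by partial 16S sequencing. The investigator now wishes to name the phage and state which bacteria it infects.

At this stage, the five hosts belong to the lysate. Serial transfers can carry two unrelated phages along together, each contributing its own hosts, so purity needs independent evidence.

Sequence the tested lysate, assemble it de novo, and account for every well-covered contig. Check doubtful joins against the reads, and look for mixed bases that could betray close relatives. Then measure capsids and whole tails on many intact particles in electron micrographs, looking for size classes before taking means.

Should two genomes and two classes appear, compare their tape measure genes. A gene half again as long suggests a tail about half again as long. Such pairing is tentative and requires tails that differ well beyond measurement scatter.

Finally, test plaques from each host by genome-specific PCR alongside uninfected lawn, and confirm the Microbacterium identification, since partial 16S sequences can leave the genus ambiguous. A mixture should be separated on different hosts where possible, verified and retested. One genome, one particle class and matching plaques justify a single-phage description, though rare contaminants remain possible.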